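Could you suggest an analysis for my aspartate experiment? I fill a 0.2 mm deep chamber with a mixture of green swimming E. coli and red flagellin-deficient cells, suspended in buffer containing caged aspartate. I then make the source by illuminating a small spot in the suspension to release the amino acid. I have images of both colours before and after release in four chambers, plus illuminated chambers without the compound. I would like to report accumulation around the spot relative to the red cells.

Your red cells are a suitable reference, so go ahead with the ratio.

Non-swimmers can fail as a baseline when a suspension is loaded around an existing agarose plug. A stagnant, cell-free layer probably remains against the gel, and only swimmers cross it quickly. Your source was created within liquid that already contained both strains, so there is no such layer to cross.

1. Subtract the background and count each colour in concentric rings about 10 µm wide, pooling the innermost rings if they contain few cells.
2. Divide counts by ring area, then divide each strain's profile by its own density far from the spot.
3. Calculate enrichment as normalized green density divided by normalized red density. Values above one indicate accumulation.
4. Compare chambers at the same time after release, treating each chamber as one replicate.

Apply the same calculation to the images taken before release, where the ratio should be close to one. Your chambers without caged aspartate will show whether the light itself moves cells or bleaches either label enough to affect counting.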